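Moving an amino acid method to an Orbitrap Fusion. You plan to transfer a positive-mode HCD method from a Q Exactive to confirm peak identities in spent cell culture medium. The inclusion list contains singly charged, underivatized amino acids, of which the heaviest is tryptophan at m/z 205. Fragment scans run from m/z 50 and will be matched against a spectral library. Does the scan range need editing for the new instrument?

The range can stay as it is. The transfer that deserves attention is one involving precursors above about m/z 250. For those, a Fusion scanning from 50 can give poor positive-mode HCD spectra, with weak fragments beyond about five times the starting mass. That behavior is only lightly documented and is not seen in every laboratory. For such a method, you would check by alternating starts of 50 and 85 on a standard near m/z 400, looking for stronger heavy fragments alongside unchanged lighter ones.

This list ends at m/z 205. A singly charged precursor cannot produce a fragment above its own m/z, so every fragment you need lies below the region of concern. Raising the start to 85 would also remove useful ions, including m/z 70 from proline and m/z 72 from valine.

Carry out the transfer in the ordinary way. Calibrate the instrument, inject your amino acid standards, and confirm retention times, collision energies and library matches. Then analyze the medium with the scans starting at m/z 50.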